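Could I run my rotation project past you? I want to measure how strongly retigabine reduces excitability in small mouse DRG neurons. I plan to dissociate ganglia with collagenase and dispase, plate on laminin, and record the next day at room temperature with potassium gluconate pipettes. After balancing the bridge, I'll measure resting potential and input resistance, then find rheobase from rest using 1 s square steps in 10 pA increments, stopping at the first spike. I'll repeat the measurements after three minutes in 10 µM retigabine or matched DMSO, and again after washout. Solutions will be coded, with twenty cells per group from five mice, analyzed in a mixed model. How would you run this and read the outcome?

Rheobase tells us how much current carries a cell from rest to its first spike. By opening Kv7 channels, retigabine should hyperpolarize the cell and lower its input resistance, and both raise that current. We might worry that the shifted resting potential confounds the measurement, but it is part of the effect you want. Holding every cell at a common voltage would remove that contribution.

Now suppose the drug did nothing. Could rheobase still rise? Dialysis, channel rundown or repeated stimulation could move it, but the matched DMSO cells experience those too. A failing seal lowers input resistance, yet usually depolarizes the cell and would not recover on washout. Bridge error distorts the voltage during a step without changing the injected current, and the gluconate junction potential cancels in within-cell differences. Retigabine can also enhance GABA-A responses, but dissociated neurons in a perfused bath should see little GABA.

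Could we miss a real effect? Three minutes at 10 µM should be adequate with ordinary bath exchange, and one-second steps give slow Kv7 channels time to act at room temperature. Increments of 10 pA are fine against rheobases of roughly tens to hundreds of picoamps. Small DRG neurons are diverse, so some may barely respond, but each provides its own baseline. Stopping at the first spike leaves repetitive firing unmeasured, which simply makes this a claim about threshold excitability. Washout may be incomplete because the drug is lipophilic, so partial recovery would not negate an effect.

I am fairly confident that the design covers the realistic risks, and we should go ahead as planned. We would report the rheobase change with retigabine minus the change with DMSO. A rise accompanied by hyperpolarization, lower input resistance and recovery toward baseline would indicate reduced excitability consistent with Kv7 opening.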